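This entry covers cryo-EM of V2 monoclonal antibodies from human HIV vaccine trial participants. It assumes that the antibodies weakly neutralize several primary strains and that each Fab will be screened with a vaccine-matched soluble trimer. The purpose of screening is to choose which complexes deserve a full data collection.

Try stabilized CH505.N156Q SOSIP before rejecting any Fab as a trimer breaker. In negative stain, it gives intact complexes with some macaque V2 Fabs otherwise seen only on protomers. Human Fabs may behave similarly.

1. Prioritize antibodies that gain potency without the N156 glycan, as those macaque antibodies do.
2. Establish PGT145 binding before using its resin, which may miss an N156 mutant.
3. Confirm whole trimers by EM before adding Fab, so that existing defects aren't blamed on it.
4. Screen complexes in stain, and advance those showing Fab-bound trimers to cryo-EM.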